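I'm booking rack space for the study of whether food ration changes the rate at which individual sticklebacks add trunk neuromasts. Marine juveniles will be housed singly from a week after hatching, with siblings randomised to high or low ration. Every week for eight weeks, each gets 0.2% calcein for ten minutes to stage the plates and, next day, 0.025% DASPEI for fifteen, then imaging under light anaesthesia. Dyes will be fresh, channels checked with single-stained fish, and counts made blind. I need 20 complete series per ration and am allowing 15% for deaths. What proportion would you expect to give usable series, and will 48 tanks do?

At 24 fish per ration, 85% survival gives 20.4 series on average. Even if that allowance is right, both groups reach 20 only about half the time. It also implies losing just 2% a week, from fish that start as small larvae and undergo sixteen dye baths and eight anaesthetics.

Calcein marks bone because it binds calcium, and 0.2% is about 3 mM. In dilute water it could lower pH and strip enough free calcium to disrupt hair-cell tip links, although buffered seawater would largely prevent this, and the overnight gap allows some recovery. DASPEI is a lipophilic cation that concentrates in mitochondria, where it can impair respiration and cause damage under illumination. It therefore loads the very cells being counted, just before they are lit. Tolerance of one exposure says little about eight. Netting and anaesthesia add injury and interrupted feeding, which low-ration fish may withstand less well.

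Fresh solutions exclude degraded dye, single-stained fish address bleed-through, and blinding handles counting bias. None of these reveals cumulative harm. A fish could survive with its neuromast addition slowed, and if that happens more on low ration, the procedure would mimic a food effect. Extra tanks cannot correct that.

The usable proportion cannot be predicted closely, but weekly losses of 5% would leave 66%, and 10% would leave 43%. Two thirds is a more prudent planning figure than 85%, though still an assumption, and it would yield only 16 series per ration.

Forty-eight tanks should therefore not be relied on. Reserve about 72 provisionally, and first run the full eight-week schedule on roughly a dozen fish per ration, alongside siblings stained only at the end, comparing survival, length and final neuromast counts. If growth and counts agree, set the booking from the poorer ration's completion rate, with a margin for chance. If repeated staining depresses them or kills heavily, switch to separate sibling groups stained once at each age, accepting group rates in place of individual ones.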